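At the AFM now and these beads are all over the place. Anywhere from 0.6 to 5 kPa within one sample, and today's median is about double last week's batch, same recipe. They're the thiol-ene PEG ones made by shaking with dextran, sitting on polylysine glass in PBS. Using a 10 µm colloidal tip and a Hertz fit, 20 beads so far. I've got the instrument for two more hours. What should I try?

Suspect off-centre contact or rolling first, as both read soft. Spend 15 minutes indenting three beads five times each, recentring between curves. If repeats differ by over 20% or beads shift, try fresh polylysine or trap them in microwells, since PEG sticks poorly.

Next, redo deflection sensitivity on bare glass in PBS and check the spring constant. Indent at 1 µm/s to about 1 µm, staying below 10% of bead diameter. Check contact points and fit using the combined tip and bead radius.

Spend the last hour alternating between batches, if you have last week's, recording diameters. If the old beads also read double, blame the measurement. Repeatable differences suggest real variation in curing or phase composition, which can be wide in these beads. Check whether today's batch sat before curing: shaking seems to partly blend the phases, and half an hour of separating can raise polymer content. Next time standardise light dose, stocks, overall PEG and dextran concentrations and shaking, then cure immediately.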